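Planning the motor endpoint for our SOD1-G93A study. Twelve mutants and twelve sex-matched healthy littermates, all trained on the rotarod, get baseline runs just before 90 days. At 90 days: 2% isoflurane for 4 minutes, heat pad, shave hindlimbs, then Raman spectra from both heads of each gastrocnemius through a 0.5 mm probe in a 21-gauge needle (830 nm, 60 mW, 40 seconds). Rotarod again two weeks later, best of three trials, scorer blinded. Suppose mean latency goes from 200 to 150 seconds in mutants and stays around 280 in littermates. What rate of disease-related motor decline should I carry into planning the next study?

I picture what the mouse experiences: a brief anaesthetic on a warm pad, four needle insertions, then two weeks of ordinary movement. Could enough injury remain to explain a quarter of its rotarod performance?

A 21-gauge needle is about 0.8 mm wide, so two tracks a few millimetres long disturb roughly 3 cubic millimetres of a muscle of around 100. Each exposure delivers 2.4 joules, but 830 nm light is weakly absorbed and widely scattered, while conduction and blood flow remove heat. I would expect local warming of roughly a few degrees, with any damage confined near the tip. Soreness should pass within days, and small lesions should be largely repaired by two weeks. The littermates holding at 280 seconds support that.

I also wonder whether denervating muscle, with less reserve, might suffer more than healthy muscle. The littermates cannot exclude this, especially if they are near the test's ceiling. Still, a partly healed injury to a few percent of one muscle per leg is unlikely to explain much of a 50-second loss, whereas SOD1-G93A mice are expected to deteriorate substantially at this age. Unprobed mutants would be needed only to isolate a small procedural contribution.

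I would carry forward about 25 seconds per week, or 3.6 seconds per day, amounting to 25% of baseline over the fortnight. I would apply that to roughly days 90 to 104 in this colony, without assuming linear decline at other ages, and size the next study from the spread of the individual mutants' changes.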